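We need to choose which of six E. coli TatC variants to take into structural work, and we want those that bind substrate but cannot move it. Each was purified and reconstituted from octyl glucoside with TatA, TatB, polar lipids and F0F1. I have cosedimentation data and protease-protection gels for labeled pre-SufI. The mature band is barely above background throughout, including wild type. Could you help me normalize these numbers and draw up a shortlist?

A shortlist from these gels would rank noise and could label healthy variants as defective. Even wild-type TatABC is essentially inactive in your recipe, because it needs the glycolipid MPIase.

First reexamine the gels for protected full-length SufI, since transported protein can keep its signal peptide. Then rebuild the comparison:

1. Make one donor batch of phospholipid liposomes with purified E. coli MPIase and dioleoylglycerol at 25% apiece.
2. Add it to every preparation as 20% of total phospholipid, giving about 5% apiece.
3. Run three freeze, thaw and sonication rounds, and pass through a 0.4 µm extrusion membrane.
4. Confirm that wild type now outperforms a diacylglycerol-only fusion and loses protection when uncoupled or digested in detergent.
5. Divide all protected SufI by input, correct for loading, subtract the Tat-free background, and express each variant relative to wild type at matched TatC content.

Shortlist variants that remain inactive, then test their binding directly, for example by crosslinking to TatC. Cosedimentation cannot settle that, because even a twin-lysine precursor sticks to membranes containing MPIase.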